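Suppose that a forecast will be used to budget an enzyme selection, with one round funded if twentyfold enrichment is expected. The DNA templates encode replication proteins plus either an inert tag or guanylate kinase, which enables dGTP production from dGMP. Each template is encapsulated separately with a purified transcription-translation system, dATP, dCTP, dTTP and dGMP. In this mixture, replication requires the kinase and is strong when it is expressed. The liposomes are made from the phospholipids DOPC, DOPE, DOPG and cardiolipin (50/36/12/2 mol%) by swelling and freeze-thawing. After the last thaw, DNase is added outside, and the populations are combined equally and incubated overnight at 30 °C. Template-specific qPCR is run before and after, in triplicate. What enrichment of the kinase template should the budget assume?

Enrichment will equal the amplification of the kinase template divided by that of the tag template. If the kinase template grows a hundredfold, twentyfold enrichment requires the tag to grow no more than fivefold, so the benefit must stay almost entirely private.

Freeze-thawing exchanges liposome contents, but you combine the populations afterward, so that should not mix templates. Fusion overnight should be limited between these negatively charged membranes. DNase prevents unencapsulated templates from sustaining kinase production outside, and its digestion products supply no triphosphates. However, it does nothing to stop nucleotides moving between compartments.

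That leaves the membrane, which is also each liposome's connection to a shared bath. A perfect bilayer holds charged nucleotides well, but swollen, freeze-thawed liposomes in a protein-rich mixture can have transient defects. DOPE and magnesium-bound cardiolipin favor nonbilayer packing, and the incubation lasts all night. Defects could pass dGDP or dGTP while retaining DNA. Any kinase released by bursting could also work on external dGMP. The tag liposomes already have replication proteins and the other three nucleotides, so they lack only this product.

Very little is needed. For illustration, a four-kilobase template contains about 2,000 guanines, so fivefold amplification consumes 8,000 dGTP molecules. In a liposome four micrometers across, that is about 0.4 µM. If producers occupied one percent of the volume and released 100 µM of product overnight, the bath would reach 1 µM. Dilution therefore need not protect you, and kinase dependence in an unmixed population says nothing about this sharing.

I would budget for little enrichment, roughly twofold as a planning figure, and would not fund the round on the present forecast. The risk is that both templates replicate on shared dGTP. I think missing twentyfold is more likely than not, although the exact figure depends on unmeasured permeability. Let your mixed qPCR experiment overturn that only if it actually shows twentyfold, and include tag liposomes incubated alone to reveal any cross-feeding.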